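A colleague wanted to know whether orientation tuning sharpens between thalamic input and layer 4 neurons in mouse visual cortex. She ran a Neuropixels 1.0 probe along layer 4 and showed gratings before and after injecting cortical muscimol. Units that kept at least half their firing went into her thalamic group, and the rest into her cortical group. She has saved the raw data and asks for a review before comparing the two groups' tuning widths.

The groups need rebuilding first. Cortical muscimol can remove about 80% of a thalamocortical axon's firing, so her rule could put most axons in the cortical group and blur any tuning difference.

She should restore clusters rejected only for being small or multipeaked, then average up to 50,000 raw spikes per unit across all channels, correcting sampling offsets. With the display clipped near 5 µV, an axon shows a brief spike followed by a second peak lasting over 1 ms on more than 10 channels.

Next, she should divide each stable unit's rate after muscimol by its rate before, using only stretches where cortical neurons went nearly silent. Axons keep roughly a fifth and local cells a few percent, although no cutoff is validated. Units with both the second peak and residual firing are putative axons, and conflicting cases belong in neither group.

Results differ between labs, so in her next recordings she should confirm that thalamic silencing abolishes the residual spikes. She can then compare tuning using the trials before the drug.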